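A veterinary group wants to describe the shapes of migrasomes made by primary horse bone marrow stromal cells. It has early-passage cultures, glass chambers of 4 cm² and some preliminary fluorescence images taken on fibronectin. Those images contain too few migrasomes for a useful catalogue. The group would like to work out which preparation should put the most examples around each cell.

Begin with what must happen for a migrasome to be counted. Membrane sticks to the surface, the cell pulls away from that spot, a fibre stretches between them, and a swelling grows on it and remains until fixation. Roughly, then:

Count per cell = fibres per cell × migrasomes formed per fibre × fraction retained.

Fibres have two sources in human stromal cells, namely crawling and the withdrawal of an edge by a cell that stays in place. Selecting fibronectin because it supports movement considers only one source and ignores retention. A surface that grips fibres firmly can come out ahead even if cells barely travel.

This makes poly-L-lysine the first candidate. With human marrow cells it tends to outyield fibronectin, laminins and collagen IV, although whether it improves formation, retention or both is unknown. The evidence is slim and may not transfer to horses, so the procedure includes a check.

1. Coat some chambers with poly-L-lysine and others with fibronectin, each at 5 µg/cm². Concentration equals 5 × area ÷ volume, so 0.5 mL over 4 cm² must contain 40 µg/mL.
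2. Plate passage 3–5 cells well apart in low-glucose DMEM with 10% fetal calf serum, so that each network has one owner.
3. Fix with paraformaldehyde near 24 hours, because the retained fraction can fall with time.
4. Label with fluorescent wheat germ agglutinin, and check a subset with a marker such as TSPAN4, using a reagent validated for horses.
5. Photograph the entire outline, since any edge can retract. Search fibres, forks and ends for early triangular and mature rounded forms, listing detached ones apart.
6. Across three independent experiments, assess over 150 cells per replicate for the shares bearing fibres and migrasomes, and over 50 for counts.

Use whichever surface gives the higher median count each time.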